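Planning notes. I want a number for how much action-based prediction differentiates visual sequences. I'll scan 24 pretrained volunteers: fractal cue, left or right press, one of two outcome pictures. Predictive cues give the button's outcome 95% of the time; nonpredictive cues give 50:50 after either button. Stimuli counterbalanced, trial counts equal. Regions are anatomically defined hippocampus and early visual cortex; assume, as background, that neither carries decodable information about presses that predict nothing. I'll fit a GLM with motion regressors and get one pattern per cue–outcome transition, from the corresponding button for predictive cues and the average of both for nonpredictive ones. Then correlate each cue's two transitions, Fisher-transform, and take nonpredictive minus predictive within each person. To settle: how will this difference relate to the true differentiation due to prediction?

I'll trace what reaches each pattern. Both conditions contribute a shared cue and two different outcomes, with picture differences balanced across people. The predictive pair also differs in button, whereas averaging cancels that difference in the nonpredictive pair. Could this manufacture an effect? It would require a button pattern that exists without prediction, and by assumption these regions have none to lose. Button information that appears only when the press predicts something belongs to the effect I want.

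Next comes noise. Averaging two estimates might seem to make nonpredictive patterns cleaner, but each rests on half as many trials. With equal trials per cue, each nonpredictive pattern uses 50% and each predictive pattern 47.5%, once the rare violations are left out. That adds about 5% to predictive noise variance, shifting moderate correlations by roughly 0.01, which matters only for a tiny effect.

Finally, noise pulls both correlations towards zero, and the Fisher transform doesn't undo that.

So I expect the difference to track true prediction-related differentiation, with positive values meaning more distinct predictive sequences and no material inflation from button averaging. Its size will probably be somewhat smaller than the noise-free value.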